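Reading quickly, I'd have taken the least stunted Arabidopsis families to be the best at keeping out Verticillium fungus. They can actually be the most colonised. Development time is the probable link, since slow families tend to be more stunted but less invaded, so selecting on appearance may favour susceptibility.

My other reading was on lung cultures exposed to air. Lines build surface liquid of different depths, and deeper liquid possibly holds nanoparticles up, so the cells get blamed for slow transport.

Neither explanation is proven, and they share only a logic: the contestants differ in a background trait that may move the score.

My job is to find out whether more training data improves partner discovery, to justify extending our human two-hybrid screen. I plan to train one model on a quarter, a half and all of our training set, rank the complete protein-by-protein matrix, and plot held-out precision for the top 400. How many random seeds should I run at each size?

My three model versions correspond to the families or cell lines. Their background trait is how readily they pair a protein with itself. Self-interactions are far denser than the rest, so if extra data draws the model towards the diagonal, my curve could climb without any gain in partner finding. If it draws the model away, a real gain could be hidden. More seeds would just tighten the error bars around the wrong curve, and fresh assays would confirm the homodimers.

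I needn't adjust statistically, as with development time, because I can separate these pairs outright. I'll pilot a few seeds and count self-pairs in every top 400. Then I'll mask the diagonal and training pairs, drop held-out self-interactions, and rerank. I'll plot self-interaction prediction separately, and set the number of seeds from the variation in off-diagonal precision.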